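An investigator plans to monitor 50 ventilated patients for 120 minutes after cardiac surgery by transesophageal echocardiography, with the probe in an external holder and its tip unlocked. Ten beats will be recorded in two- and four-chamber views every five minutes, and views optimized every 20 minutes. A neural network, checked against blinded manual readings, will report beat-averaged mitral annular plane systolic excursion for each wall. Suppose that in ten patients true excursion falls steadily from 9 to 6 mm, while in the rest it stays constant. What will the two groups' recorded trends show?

The ten deteriorating patients will show a clear downward trend from about 9 to about 6 mm, while the other forty will fluctuate around their starting values with an average slope near zero. The groups should separate clearly over the two hours.

A probe left in a holder can drift, and restoring the view could produce a step in measured excursion. To mimic or conceal this decline, though, the error would have to approach 3 mm and accumulate in one direction. As a rough guide, a 15-degree misalignment with the direction of annular motion reduces the measurement by about 3%, or 0.3 mm out of 9 mm. Losing a third through angle alone would require nearly 50 degrees, by which point the view would be obviously wrong. Sampling a slightly different part of the annulus can add some further variation, but reoptimizing every 20 minutes keeps returning the probe to the same anatomical planes. Drift should therefore produce scatter or a small sawtooth in both groups, without building into a sustained fall.

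The true signal is large by comparison. It amounts to 1.5 mm per hour, sampled at about 25 time points, each averaged over ten beats. If individual readings scatter by roughly 1 mm, a line fitted to one patient's series estimates the total change with a standard error of roughly 0.7 mm, assuming largely independent errors. Combining walls and averaging across patients tightens this further. Any constant offset between the network and manual readings would move the whole trace up or down without altering its slope.

Successive five-minute readings will not reveal the decline, since the true change between them is only about 0.1 mm. The full traces will, showing a loss of about one third in the ten patients and essentially no change in the rest.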